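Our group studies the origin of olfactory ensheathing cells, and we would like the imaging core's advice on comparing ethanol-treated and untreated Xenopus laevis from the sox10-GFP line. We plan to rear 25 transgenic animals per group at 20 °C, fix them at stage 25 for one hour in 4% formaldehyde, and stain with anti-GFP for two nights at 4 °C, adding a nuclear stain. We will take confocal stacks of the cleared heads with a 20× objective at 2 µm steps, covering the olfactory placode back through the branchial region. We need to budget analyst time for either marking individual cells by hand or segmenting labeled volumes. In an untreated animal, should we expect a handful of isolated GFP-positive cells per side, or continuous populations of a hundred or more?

We can start with which cells make the GFP. Sox10 is expressed broadly in Xenopus neural crest, well before olfactory ensheathing cells differentiate. By stage 25, cranial crest is migrating around the eye and into the mandibular, hyoid and branchial arches, in streams that together typically hold hundreds of cells per side. We might find only a few beside the olfactory placode, but our stacks include the whole branchial region.

Could those cells have left the field or lost their label? They move mainly ventrally and forward, so they stay within the head. Some turn sox10 down as they enter the arches, but GFP typically persists for many hours, so they should remain marked. A transgene can lag behind the native gene, although sox10 expression begins at neural plate stages, leaving many hours at 20 °C for protein to accumulate. Patchy expression would worry us in injected founders, but much less in an established line.

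Next we fix, stain and clear. An hour in formaldehyde should hold soluble GFP in place without badly masking it, and the antibody detects protein that has not yet matured or whose fluorescence clearing would quench. Two nights should be enough to reach crest lying just beneath the ectoderm, and clearing reduces scattering by yolk. None of these steps is likely to reduce a stream to a few isolated cells.

At the microscope, 2 µm steps will sample a nucleus of typically 10 µm several times. However, GFP in touching cells will merge, making hand marking slow across 100 sides from 50 animals.

We should expect continuous populations of a hundred or more cells per side, and budget for segmenting labeled volumes. We can be fairly confident of that scale, though less so of the exact count.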